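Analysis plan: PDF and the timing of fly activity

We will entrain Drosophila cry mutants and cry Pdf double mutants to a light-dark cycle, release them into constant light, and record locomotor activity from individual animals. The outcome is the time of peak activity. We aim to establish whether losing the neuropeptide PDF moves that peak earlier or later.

Genotype will be crossed with light intensity. Controls barely move as brightness changes, but double mutants can peak hours later than controls in dim light and hours earlier in bright light. A single setting could therefore support either conclusion.

About 30 flies per genotype will be recorded for nine days at each of 30, 300 and 1,000 lux, measured at the tubes, with matched temperature and entrainment. Phase will be each fly's fitted cosine peak on day two, before mutant rhythms fade. Period and rhythmicity will also be reported.

At each intensity, we will subtract the control circular mean from the mutant circular mean and wrap the result as ((difference + 12) mod 24) − 12. Bootstrapping flies will test whether this value varies with intensity. Jumps near twelve hours will prompt intermediate settings.

We will claim a general advance or delay only if the sign holds across intensities and in a repeat series. Otherwise, each conclusion will name its light level. All conclusions will concern behavior, since activity alone cannot establish a clock shift.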